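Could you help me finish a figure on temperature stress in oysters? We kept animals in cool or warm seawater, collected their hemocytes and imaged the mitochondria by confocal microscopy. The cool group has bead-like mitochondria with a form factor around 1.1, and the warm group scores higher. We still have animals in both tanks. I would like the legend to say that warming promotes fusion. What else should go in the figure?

Add a size measurement before writing that legend. Beads score almost as low as form factor allows, so pinching apart can raise their score just as lengthening can. Your warm group could be fragmenting.

Sample several oysters per group, splitting each sample between confocal and transmission electron microscopy. In the electron micrographs, measure the longest span of roughly 100–150 mitochondria per group, then compare distributions and animal means. A shift toward smaller profiles supports fragmentation, while longer profiles with continuous tubules support elongation. For now, the legend should say "less circular."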